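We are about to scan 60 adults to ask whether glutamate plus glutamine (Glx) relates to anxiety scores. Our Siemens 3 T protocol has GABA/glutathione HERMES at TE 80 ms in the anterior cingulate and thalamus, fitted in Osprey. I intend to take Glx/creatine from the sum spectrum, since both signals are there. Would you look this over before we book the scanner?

The usual choice is the sum, because it keeps every transient and subtracts nothing, but its Glx generally varies more between adults than the GABA difference estimate and can depend on linewidth. In the cingulate, expect coefficients of variation (SD/mean) around 20–25% for the sum, 10–15% for the difference and under 10% for short-TE PRESS. All are considerably worse in the thalamus.

Add short-TE PRESS in both voxels and make it primary. Your anxiety correlation depends on who has high or low Glx, and neither HERMES estimate reliably reproduces the PRESS ordering. No scaling factor repairs that.

Before opening the anxiety scores, calculate each measure's coefficient of variation and correlation with linewidth in each region. This matters because experience elsewhere is mixed, and your ordering may differ. Include linewidth in the final model.

If you later hope to drop PRESS, require a consistency intraclass correlation with it above about 0.75. Also calculate a Spearman correlation controlling for linewidth, and regress paired percentage differences on pair means, where a slope suggests proportional bias.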